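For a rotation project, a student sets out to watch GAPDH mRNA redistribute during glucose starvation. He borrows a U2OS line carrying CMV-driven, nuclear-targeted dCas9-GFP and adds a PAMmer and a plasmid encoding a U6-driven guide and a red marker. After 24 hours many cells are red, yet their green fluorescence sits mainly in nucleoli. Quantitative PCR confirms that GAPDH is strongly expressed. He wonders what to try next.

Question 1. Why might such a plentiful message remain invisible?

Only guide-loaded dCas9 can target it. One cassette probably loads little of the CMV-driven protein, and the rest accumulates in nucleoli.

Question 2. What should he change before replacing the spacer?

He should place three to six entire guide cassettes, each with its own U6 promoter and terminator, on one plasmid. Where feasible, he should also lower dCas9 through inducible expression.

Question 3. What would support this explanation?

Adding cassettes should dim the nucleoli and raise cytoplasmic signal above that from equally many non-targeting cassettes.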